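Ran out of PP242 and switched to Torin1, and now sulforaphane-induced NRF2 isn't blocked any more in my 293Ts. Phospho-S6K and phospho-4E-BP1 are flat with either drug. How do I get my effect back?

You may not get it back with Torin1, because the block was probably an off-target effect of PP242. In 293Ts, PP242 can block NRF2 induction while Torin1, rapamycin and starvation leave it intact. If both drugs abolish S6K and 4E-BP1 phosphorylation, inhibiting mTORC1 isn't enough to explain it. PP242 is less selective and hits other kinases, including PKCs, RET and JAK2, around the micromolar doses often used. The responsible target is unknown and this may not hold everywhere, so check it in your cells.

1. Reorder PP242 and run it beside vehicle, 250 nM Torin1 and 500 nM AZD8055, each with and without sulforaphane, using the same pretreatment and aliquot. If only PP242 blocks NRF2 induction, it is very likely off-target. If fresh PP242 fails too, suspect the old stock or a change in the cells.
2. Include phospho-Akt Ser473 on that blot, since your markers don't cover mTORC2. If it survives Torin1, use fresh drug or raise the dose before concluding anything.
3. Titrate PP242 from about 30 nM to 3 µM. Needing much more to block NRF2 than to suppress phospho-4E-BP1 also points to another target.

I wouldn't push Torin1 into the micromolar range to recover the effect, as it loses selectivity too. If the block is specific to PP242, you can still pursue it by testing unrelated inhibitors of its other targets and confirming hits by knockdown. Meanwhile, describe the earlier results as a block by PP242 that may be independent of mTOR.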